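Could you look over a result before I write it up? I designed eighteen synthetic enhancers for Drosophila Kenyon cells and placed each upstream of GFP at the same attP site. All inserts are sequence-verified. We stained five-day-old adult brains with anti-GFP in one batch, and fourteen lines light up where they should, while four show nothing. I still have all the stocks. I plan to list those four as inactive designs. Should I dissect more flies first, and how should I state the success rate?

Listing those four as inactive could mislabel working enhancers and hide a harmful phenotype. A line whose Kenyon cells have disappeared or changed identity can look just as dark as one with a silent enhancer. Your common attP site, sequencing and fourteen positives cannot separate these cases, and more GFP-only dissections won't either. You need to see the cells themselves.

1. Stain about ten age-matched brains from each dark line, alongside a positive line, with mouse anti-Dachshund and rabbit anti-GFP. Use spectrally separate secondaries. This step matters most, because Dachshund identifies the cells independently of your transgene.

2. Find the Kenyon cell body clusters by anatomy, since other neurons also express Dachshund. Image their full depth and score both channels in every brain, taking normal cluster size and intensity from the controls.

3. Call a line active if Dachshund-positive Kenyon cells contain GFP. A normal Dachshund pattern without GFP supports no detectable activity at five days. If both are absent, call the line inconclusive.

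4. When both are absent, look for Dachshund elsewhere in that brain, and restain if there is none. If the stain worked, follow up with a second marker, a nuclear stain, mushroom body morphology and an independent transformant. Missing Dachshund alone proves neither that cells died nor that your enhancer is responsible.

5. Report the three categories separately. If the positives stay at fourteen, your conservative success rate is 14/18, or 78%. Keep unresolved lines in the denominator.

6. Give brain counts with each claim. Depending on the outcome, write "Dachshund-positive Kenyon cells showed no detectable GFP" or "Neither signal was detected in this region, so cell loss is possible and activity is undetermined." Until you have stained, say that you saw no GFP and did not assess whether the cells were present.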